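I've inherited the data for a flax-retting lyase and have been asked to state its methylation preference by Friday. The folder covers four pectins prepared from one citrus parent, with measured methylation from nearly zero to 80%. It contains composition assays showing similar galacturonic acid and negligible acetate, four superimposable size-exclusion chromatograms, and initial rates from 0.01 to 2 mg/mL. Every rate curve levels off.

Can I attribute the differences to methylation? That goes wrong when some pectins are more fragmented than others, because lyase rates can follow chain length. A shared parent wouldn't settle it, since changing the ester content can break chains. But these four chromatograms superimpose. Size is constant across the set, so I have nothing to adjust for and no reason to order more pectins.

I'll do the ordinary analysis. For each substrate I'll fit v = Vmax·S/(Km + S) by nonlinear least squares and inspect the residuals. The curves reach plateaus, so I can estimate both parameters. Then I'll tabulate Km, Vmax and Vmax/Km with confidence intervals and plot them against measured methylation.

I'll name the pectin with the highest Vmax/Km as preferred, provided its lead exceeds the uncertainty. Showing the full curves will let readers see whether that lead persists near saturation. The methods paragraph will mention the matching chromatograms and say that we measured overall methylation without mapping its distribution. I can finish this from what's in the folder.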